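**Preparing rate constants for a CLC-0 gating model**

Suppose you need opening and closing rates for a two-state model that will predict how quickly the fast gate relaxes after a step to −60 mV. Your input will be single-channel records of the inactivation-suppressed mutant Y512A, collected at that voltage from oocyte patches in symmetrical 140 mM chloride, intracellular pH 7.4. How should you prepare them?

**What can go wrong:** The fitted opening rate can be too low. Y512A retains frequent closures of both pores, and the shortest overlap ordinary fast closures, so deleting conspicuous silences is insufficient.

**Cause:** The long events qualify as slow gating. The short ones probably do too, since acidic pH promotes inactivation and enlarges their tail. An extra closed state in each pore has not been excluded.

**Remedy:** Record from C212S where possible. For both backgrounds, idealize three levels at 100 Hz and strike out zero-current events above 50 ms, including their share of total time. Using the retained times with zero, one and two pores open, calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Fit the fast zero-current time constant τ₀, confirming it is about 10 ms. The opening rate is α = 1/(2τ₀), the closing rate is β = α(1−Po)/Po, and the relaxation time constant is 1/(α + β).

**Verification:** This usable cutoff leaves any briefer slow closures behind. Report the fraction of time removed and results for 40 to 100 ms cutoffs. If a clear second dwell component persists, add closed states to the model.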